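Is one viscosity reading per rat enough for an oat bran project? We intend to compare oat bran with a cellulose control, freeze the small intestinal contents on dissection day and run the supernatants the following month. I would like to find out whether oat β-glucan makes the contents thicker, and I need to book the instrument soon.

Book time for two readings per sample, plus a short session on dissection day.

The reason comes from pigs fed barley β-glucan extract. Supernatant from their thawed ileal digesta looks much like the control, but once both are heated it is anywhere from several to nearly a hundred times as viscous. That response isn't established for oats or rats, but it makes a flat result from thawed, unheated material a poor basis for saying your bran does nothing.

I would begin with the pig procedure. Spin at 12,000 × g for 10 minutes and read the liquid at 20°C and 129 s⁻¹. Then give it 10 minutes at 80°C, let it cool and read it at the same settings. Do this for the cellulose group too, and judge heated oat against heated cellulose.

On dissection day, split a few samples from each group, running both readings on one portion fresh and on the other after storage. Report heated and unheated results, and base physiological claims only on readings that match the fresh, unheated ones.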